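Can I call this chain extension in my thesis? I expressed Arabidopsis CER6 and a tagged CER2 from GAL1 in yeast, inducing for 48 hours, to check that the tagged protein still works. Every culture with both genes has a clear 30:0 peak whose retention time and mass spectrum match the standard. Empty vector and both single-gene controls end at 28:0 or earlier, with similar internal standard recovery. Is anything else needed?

Yes, you can call it extension. Galactose induction becomes a worry when a pair only makes more of the existing fatty acids, because those conditions can hide a further elongation cycle. That outcome calls for a repeat in a wild-type diploid with the constitutive GPD promoter, glucose and 72 hours of growth. Your pair already makes 30:0 that every control lacks, so the activity you wanted to see was not hidden. Keep your constructs and report that tagged CER2 supports extension to 30 carbons under your stated conditions.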